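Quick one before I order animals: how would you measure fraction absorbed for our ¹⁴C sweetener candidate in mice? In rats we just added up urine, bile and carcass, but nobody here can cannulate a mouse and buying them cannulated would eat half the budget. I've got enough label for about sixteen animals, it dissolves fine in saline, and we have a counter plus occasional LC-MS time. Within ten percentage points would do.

I'd compare urinary ¹⁴C recovery after oral and intravenous dosing. The intravenous group corrects for absorbed material leaving in bile or breath, so you need no cannulas.

1. Use six mice per route, keeping four for a pilot or failed injections.
2. Give the same low dose in saline, with about 2 to 5 µCi per mouse, by gavage at 10 mL/kg or tail vein at 5 mL/kg. Weigh syringes before and after.
3. Collect urine and feces separately for 72 hours, longer if the rats cleared it slowly. Rinse cages daily and include rinses with urine, since much mouse urine dries on the funnel.
4. Count feces and carcasses to confirm at least 90% recovery. Count injected tails separately to catch missed injections. Mice can exhale label even when rats barely do, so trap CO₂ in 1 N sodium hydroxide throughout the pilot to see whether your recovery check needs it.
5. Divide the mean percentage of dose in urine after oral dosing by that after intravenous dosing. For example, 30% divided by 75% gives 40% absorbed.

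This should get you within ten points if urine is a substantial elimination route and absorbed label is handled similarly by both routes. Use your LC-MS time to compare pooled urine profiles, since gut or first-pass metabolism can break that assumption.

If the pilot puts less than roughly 20% of the intravenous dose in urine, compare total radioactivity plasma AUCs by microsampling instead, accepting a rougher estimate.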